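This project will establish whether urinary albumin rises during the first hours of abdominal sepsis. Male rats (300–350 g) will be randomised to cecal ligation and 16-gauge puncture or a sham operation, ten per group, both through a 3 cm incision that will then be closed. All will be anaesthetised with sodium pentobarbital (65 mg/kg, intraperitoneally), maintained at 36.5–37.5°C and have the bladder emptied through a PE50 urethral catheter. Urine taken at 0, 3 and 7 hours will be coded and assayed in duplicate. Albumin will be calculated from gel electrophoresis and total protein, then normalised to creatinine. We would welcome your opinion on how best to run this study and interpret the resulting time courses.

I picture the rat's first hour: it is injected, catheterised and opened, and its bowel is handled. Pentobarbital lowers its blood pressure, and surgical stress may let a little more albumin through the glomeruli. Could that mimic sepsis? The sham rat experiences the same things, so the effect should appear in both curves. To hide sepsis, it would have to rival the response to faecal peritonitis from a 16-gauge puncture, which seems unlikely with gentle surgery and maintained temperature.

The catheter deserves more care. The male urethra is curved and awkward to pass, and plasma contains roughly hundreds of times more albumin than normal urine, so a small bleed could spoil a sample. I would expect sporadic spikes in either group, recognisable by testing for blood. I would confirm beforehand that PE50 passes without force, using finer tubing or a bladder cannula in both groups if it does not.

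Then comes the wait. The initial anaesthetic wears off in roughly one to two hours, while bacteria continue leaking and inflammation builds. By seven hours the rat should be in early sepsis, but it may also be dehydrated and making little urine. Creatinine normalisation handles urine concentration, although a sharp fall in creatinine excretion could inflate the ratio. Timed volumes would reveal whether that explains a rise.

I would run the study essentially as planned, with matched warmed fluids, analgesia and anaesthetic top-ups as needed, caecal handling in shams, and recorded urine volumes. Quantify the albumin band specifically, since male rats excrete abundant smaller proteins. I expect shams to stay near baseline or rise modestly, with septic rats perhaps separating at three hours and more clearly at seven. A greater rise than in shams, supported by albumin excretion per hour, would show early sepsis-induced albuminuria, though it would not distinguish glomerular leakage from reduced tubular uptake.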